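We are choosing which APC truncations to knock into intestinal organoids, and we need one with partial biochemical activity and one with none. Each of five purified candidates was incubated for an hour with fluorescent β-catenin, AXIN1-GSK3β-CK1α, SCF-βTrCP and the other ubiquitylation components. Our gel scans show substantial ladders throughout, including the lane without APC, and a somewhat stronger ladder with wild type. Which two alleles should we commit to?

The choice depends on how those ladders arise. Let f be poly-ubiquitylated β-catenin divided by total lane β-catenin. In a simple model where phosphorylation limits the rate, f = 1 − exp(−kt), and APC raises k. Since f cannot exceed one, stimulation cannot exceed 1/f(no APC). If AXIN1 and its kinases convert half the substrate alone, the ceiling is twofold, and a partial allele can pass for your null.

You therefore need a lower baseline. Partial GSK3 inhibition provides it, slowing the reaction more without APC than with it.

Titrate CHIR-99021 from 0 to 20 µM with matched DMSO, adding it before ATP. Choose the dose and time that maximize f(wild type)/f(no APC) while leaving a measurable baseline and unused substrate. Around 5 µM, 5 mM ATP and 30 minutes, expect roughly sixfold, although that optimum is thinly supported.

Run every candidate and both references under the chosen condition three independent times. Calculate [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], and pick one reproducibly intermediate allele and one near zero. The organoids may still reveal defects that require other cellular factors.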